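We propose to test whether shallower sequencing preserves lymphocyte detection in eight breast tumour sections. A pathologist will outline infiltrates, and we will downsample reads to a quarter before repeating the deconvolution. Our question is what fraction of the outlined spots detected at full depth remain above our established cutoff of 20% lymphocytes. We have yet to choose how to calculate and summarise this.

Review. Hand-selected regions are seldom guaranteed to be exhaustive, and that causes trouble when everything unselected is scored as absent. A pathologist may pass over a whole infiltrate, whereupon a method loses precision for detecting it.

Such omissions may well occur on these slides. However, your question concerns only spots inside the outlines, at a cutoff that is already set. An unmarked spot enters neither the numerator nor the denominator, and cannot move the threshold, so its true state cannot change your answer.

Use the outlines as drawn. On each section, list the outlined spots above 20% at full depth, and calculate the proportion still above it after downsampling. Repeat over several random seeds, and report retention within the outlined infiltrates for each section.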